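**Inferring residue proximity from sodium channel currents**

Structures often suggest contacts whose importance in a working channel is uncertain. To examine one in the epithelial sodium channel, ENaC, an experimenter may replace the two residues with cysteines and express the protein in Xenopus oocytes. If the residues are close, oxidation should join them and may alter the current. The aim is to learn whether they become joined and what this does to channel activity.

Most people begin by applying peroxide to the double mutant and wild type, and assign the difference to a disulfide. That reasoning is unsafe. In this system, a single engineered cysteine can make peroxide substantially more inhibitory, and DTT does not reverse the loss. Mouse αE557C behaves this way, whereas several other cysteine mutants do not. One possible explanation is oxidation of the thiol to sulfinic or sulfonic acid, neither of which DTT reduces.

The essential precaution is to test each cysteine without its partner.

1. Express wild type, each single mutant and the double mutant. Obtain a stable baseline at −100 mV.
2. Perfuse 0.045% peroxide for 3 minutes, wash for 1 minute, and perfuse freshly made 10 mM DTT for 2 minutes.
3. Close every recording with 10 µM amiloride. Subtract the remaining current from the earlier readings, and divide the values after oxidation and after DTT by the baseline value.
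4. Compare each single mutant with wild type. Peroxide remains useful when neither shows excess inhibition.
5. When either shows additional loss that resists DTT, repeat all four constructs in fresh oocytes. Apply 1 µM copper sulfate for 40 seconds, wash, and apply 10 mM DTT for 1 minute before the amiloride.

Brief copper largely avoids the side effect at mouse αE557C/γQ398C, where it spares the controls and reversibly removes about half of the double mutant's current. For other pairs, the concentration and duration are starting values.

A copper response is evidence of linking when it requires both cysteines, survives washout and reverses with DTT. Failure on any count calls for a different dose, reagent or pair. The size of an accepted response need not equal the full effect of a disulfide, since copper may link only some channels or create a metal bridge that DTT also removes. Report a response that meets all three criteria as the effect of copper-induced linking, and present both single mutants beside it.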